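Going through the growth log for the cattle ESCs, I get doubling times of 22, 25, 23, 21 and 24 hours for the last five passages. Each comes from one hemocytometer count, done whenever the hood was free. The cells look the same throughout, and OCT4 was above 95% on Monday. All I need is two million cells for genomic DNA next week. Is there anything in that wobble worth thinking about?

No, that looks like a steady culture. Your doubling times average 23 hours, with a standard deviation of about 1.6 hours and no trend in either direction. With unchanged morphology and OCT4 above 95%, I'd go straight ahead with the prep.

Counting alone can explain the spread. A hemocytometer count of 100 cells carries about 10% sampling error before any pipetting variation, and over a passage of three or four days, that shifts the calculated doubling time by an hour or so. Counting whenever the hood is free adds a little more, because the lag after plating takes up a different share of each interval.

For next week, plan around your slowest figure of 25 hours, which gives roughly sevenfold growth in three days or fourteenfold in four. Seeding a total of 500,000 cells at your usual density should therefore give about 3.5 million in three days. Two million cells typically yield around 6 to 10 µg of DNA and fit comfortably on one standard spin column.

If they're on mouse feeders and the DNA is for sequencing, let the suspension settle on gelatin for 30 minutes and collect the unattached cells to cut down the mouse reads. Spin at 300 g for five minutes, wash once in PBS, and remove the liquid. The pellet keeps well at minus 80°C, so you can harvest whenever the hood is free and extract later. Seed an extra well or two for a spare pellet, and a failed extraction won't cost you another week.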